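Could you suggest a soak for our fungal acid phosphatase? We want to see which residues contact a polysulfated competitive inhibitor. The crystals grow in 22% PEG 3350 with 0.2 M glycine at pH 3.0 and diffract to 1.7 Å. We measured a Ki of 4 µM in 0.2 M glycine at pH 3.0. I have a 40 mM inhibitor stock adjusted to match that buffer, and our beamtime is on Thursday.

An ordinary soak in mother liquor is the right plan. Charged mimics can leave a site empty when crystals grow at a pH where binding is weak, but your micromolar Ki was measured at the growth pH, so no shift is needed.

Add inhibitor to 2 mM, about 500 times Ki, while holding PEG constant. Soak several crystals for around 20 minutes. Pass them through the same solution supplemented with 20% glycerol, still containing 2 mM inhibitor, and cool them. Confirm the complete ligand in an omit map before listing contacts.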